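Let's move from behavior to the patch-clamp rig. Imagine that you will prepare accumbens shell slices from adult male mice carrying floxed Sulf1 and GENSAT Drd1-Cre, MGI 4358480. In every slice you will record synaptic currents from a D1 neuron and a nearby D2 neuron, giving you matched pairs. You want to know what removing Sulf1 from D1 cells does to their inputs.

Measure Sulf1 mRNA in both populations, against Cre-negative and germline-null tissue, before you interpret a single pair. In this very cross and region, the signal falls below threshold in most D2 neurons as well as most D1 neurons. The neighbor is therefore a false normal reference. That knowledge rests on one weak mRNA probe, and whether protein follows is unsettled.

Take three mice of each of the three genotypes. Label the deleted exons, Drd1 and Drd2 by in situ hybridization, process everything together, and hide the genotypes from the scorer. Let the controls and nulls determine your threshold, and improve the assay if you cannot tell them apart. Nulls will have some dots. Count dots per cell too, since a cell can lose much of its message and still pass a one-dot rule. You have selectivity when D1 cells look null and D2 cells look normal.

Why would D2 cells lose the signal? Perhaps Cre acts during development in cells that later become D2 neurons. Or perhaps they keep the gene and turn it down after D1 cells lose it. Neither account has been established. To separate them, sort D2-only cells and quantify excision, allowing for a little from contaminating D1 cells. Test tail DNA for germline deletion as well.

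The answer affects your next experiment. Widespread D2 excision without germline deletion makes adult-restricted D1 deletion the first thing to try, although it is unproven and must pass the same staining test. With largely intact D2 DNA, changing the driver or timing may leave you with the same problem.

The answer does not affect what you may claim from these recordings. Compare each cell type with its counterpart in Cre-negative mice, and if Sulf1 falls in both, do not credit a synaptic change to D1 loss alone.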